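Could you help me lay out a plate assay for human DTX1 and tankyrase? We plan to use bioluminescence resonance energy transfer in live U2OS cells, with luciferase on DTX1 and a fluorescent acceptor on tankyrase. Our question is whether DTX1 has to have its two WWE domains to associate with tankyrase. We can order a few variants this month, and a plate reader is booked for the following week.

Most people would first mutate a conserved residue in each WWE domain and treat a lost signal as proof of need. That reasoning fails for the relative DTX2 overexpressed in HEK293T cells. Its double point mutant binds tankyrase weakly and induces no modification, yet removing both domains leaves a protein that binds and monoubiquitylates a tankyrase fragment. Deltex proteins differ, so DTX1 needs its own test.

Order a deletion confined to the WWE domains, preserving the whole region leading to the catalytic core. Put luciferase at the same end of every variant. Plate wild type, point mutant, deletion and a luciferase-only background control at three DNA doses, holding the acceptor constant. Compare background-corrected ratios where blots show equal soluble donor protein. Since tag geometry affects energy transfer, confirm binding by co-immunoprecipitation.

A deletion that fails, or needs higher expression, calls for a folding check before any claim of necessity. If it binds at matched levels, describe the remainder as sufficient in this assay, without claiming that full-length DTX1 ignores its WWE domains.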